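Calcium imaging of the ear's hair cells is meant to show how calcium falls when their motion sensors shut. However, a patch near the top of each cell keeps glowing, probably from dye caught in organelles. Any measurement box containing that patch underreports the fall.

Raman testing reads a bacterium's response to antibiotics from its spectrum. At borderline doses, a susceptible culture can contain unmoved cells alongside cells whose signal rises or falls. Merging their spectra makes the drug look ineffective.

Both signals have components with different behaviour, which must be recorded separately if the response is to survive analysis.

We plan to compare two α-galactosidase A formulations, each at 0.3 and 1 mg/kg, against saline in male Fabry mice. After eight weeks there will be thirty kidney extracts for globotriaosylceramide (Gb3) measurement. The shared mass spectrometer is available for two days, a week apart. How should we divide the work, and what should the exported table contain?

Exporting one figure per kidney would merge the components again. Infused enzyme lowers non-hydroxylated Gb3, but mono- and di-hydroxylated Gb3 hold steady, like the glowing patch and the unmoved bacteria. They keep totals near half of saline, flattening differences between both doses and formulations. A microscopist can simply avoid the patch, but these lipids are part of the disease and need reporting.

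1. On day one, survey pooled saline and treated extracts for all three classes across C16 to C26 chains.
2. Between bookings, fix the species list and assign classes by structure.
3. On day two, run every kidney, exporting three class sums normalised to internal standard and protein.
4. Compare formulations on the non-hydroxylated sum, and tabulate each hydroxylated class separately against saline.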